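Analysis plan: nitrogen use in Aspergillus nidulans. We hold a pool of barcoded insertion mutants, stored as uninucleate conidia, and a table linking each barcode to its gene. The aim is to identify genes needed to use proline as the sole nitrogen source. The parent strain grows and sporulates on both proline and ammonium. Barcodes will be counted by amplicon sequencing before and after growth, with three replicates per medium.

We will plate conidia on proline agar and sequence the newly formed conidia. Mycelium from shaken flasks can give replicate fitness correlations near 0.1, whereas about 0.6 is a reasonable expectation for plates. Matched ammonium plates will filter out general sporulation defects.

Gene fitness will be the mean barcode log2(final/starting relative abundance). Hits must have fitness below −1.5 and fitness/standard error below −3 against both the starting pool and ammonium. Because support for this design comes from another species, a pilot will first check replicate agreement and depletion of known proline mutants.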